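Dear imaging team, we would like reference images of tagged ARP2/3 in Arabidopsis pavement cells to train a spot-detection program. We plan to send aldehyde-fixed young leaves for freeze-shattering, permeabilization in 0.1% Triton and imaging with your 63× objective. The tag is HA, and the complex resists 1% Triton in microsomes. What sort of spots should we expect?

You may get fewer and dimmer spots than the cells really contain. Your workflow asks a molecular attachment to persist while everything unattached is being removed. Any partner that comes loose is carried away, and then looks as though it was never bound. Protein purifiers meet this when two oppositely charged proteins separate during gel filtration, because salt weakens their attraction and the column draws them apart.

Here the detergent would do the loosening and the washes the separating. Your program could end up learning from remnants, with depleted regions marked as true negatives.

ARP2/3 can be extracted from aldehyde-fixed leaf cells even though stronger Triton fails to release it from microsomes. Please therefore crosslink with MBS before sending anything. At room temperature, give fresh leaves 20 minutes in PIPES–EGTA–magnesium buffer with 400 µM MBS and 0.05% Triton. Transfer them for an hour to buffer with 200 µM MBS, 0.05% Triton, 2% formaldehyde and 0.5% glutaraldehyde. We can then use the dilute Triton you requested, and you should expect puncta roughly 0.4–4 µm across over a granular background. Include untagged leaves, fixed the same way, for your negatives.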